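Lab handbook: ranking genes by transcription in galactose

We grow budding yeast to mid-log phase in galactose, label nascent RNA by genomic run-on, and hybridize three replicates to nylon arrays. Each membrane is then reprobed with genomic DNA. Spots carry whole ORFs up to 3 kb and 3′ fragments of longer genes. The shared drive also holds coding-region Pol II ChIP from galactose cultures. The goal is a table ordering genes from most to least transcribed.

1. Divide run-on by the same membrane's genomic DNA signal, normalize, and average replicates. This handles probe differences, so do not also divide by length.
2. Convert log2 run-on and log2 ChIP to z-scores over shared genes, making their scales comparable. Save the run-on log2 mean and standard deviation (SD).
3. Split genes at 3 kb, because labeling favors 3′ ends and probe position matters.
4. In each class, fit lowess curves of z-score against ORF length for both assays. Start at a 20% span and widen it if noisy. ChIP lacks run-on labeling, so we assume its gentler decline is real.
5. Calculate bias = run-on curve − ChIP curve. **This step matters most.** Removing only the 3 kb jump leaves an excess slope that ranks short genes too high within each class.
6. Unless the curves already agree, calculate corrected log2 rate = (run-on z − bias) × SD + mean. Back-transform and rank. Subtracting curves preserves individual genes' differences.
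7. Replot against length to confirm that the trend follows ChIP with no extra jump.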